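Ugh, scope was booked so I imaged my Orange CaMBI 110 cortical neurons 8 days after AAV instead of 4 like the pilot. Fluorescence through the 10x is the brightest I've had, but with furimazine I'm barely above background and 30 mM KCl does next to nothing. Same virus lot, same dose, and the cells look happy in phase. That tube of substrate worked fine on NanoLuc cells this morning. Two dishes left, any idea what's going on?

My best bet is that the extra four days gave you too much sensor, and much of it is now aggregated. Overexpressed Orange CaMBI 110 forms puncta, possibly because its two dimeric CyOFP1 domains link sensor molecules together. Those cells still fluoresce, but give little bioluminescence and don't respond to KCl. Excess sensor can also buffer calcium, but that wouldn't readily explain losing the resting glow.

Before adding substrate to either dish, look at the fluorescence at 40x or 60x, with the exposure short enough to avoid saturation. You want smooth cytoplasmic fill. Bright puncta or clumps, easily missed at 10x, would point to aggregates or lysosomal accumulation.

The other candidate is that lots of active enzyme is burning through the furimazine before you image. Put one dish in fresh imaging buffer, check that the light path and camera settings match the pilot, and start recording before adding substrate. A flash that collapses and returns with a second dose means depletion, so run the last dish with a larger volume or substrate perfusion and stimulate promptly.

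If it's dim from the start, finish that dish with about 5 µM ionomycin in buffer containing 2 mM calcium. A big jump means the sensor works and the KCl response is the weak link, so try 50 mM on the last dish. Little change supports inactive sensor, which you're unlikely to rescue. In that case, look for moderately fluorescent, evenly filled cells in the last dish today, and treat any data as exploratory.

For the next batch, go back to four days, timing the transduction from your scope booking. At high doses even one extra day may be too long, so check daily for puncta from day 3 to find your window. If you need eight, try a third and a tenth of the dose, and choose by KCl response rather than brightness.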